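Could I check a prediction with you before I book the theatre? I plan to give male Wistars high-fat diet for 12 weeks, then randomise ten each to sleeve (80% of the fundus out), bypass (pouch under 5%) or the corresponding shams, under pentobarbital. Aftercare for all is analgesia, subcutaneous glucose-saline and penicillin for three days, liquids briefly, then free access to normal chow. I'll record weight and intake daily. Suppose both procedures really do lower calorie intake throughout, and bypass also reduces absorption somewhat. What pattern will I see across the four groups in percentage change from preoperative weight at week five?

If this experiment misled you despite well-behaved shams, I would look first at the return to chow. Rats accustomed to high-fat food often eat fewer calories after that switch and can lose weight without any surgery. However, your shams make the same switch and share the anaesthesia and aftercare, so that effect will be visible in them. It shifts all four curves, and means you cannot attribute the whole fall from baseline to the operation. To erase the group differences, chow would have to leave the shams eating as little as the operated rats, which your assumption of persistently lower intake excludes.

What the shams cannot reveal is a problem confined to the altered gut, such as a narrowed anastomosis or a contained leak, which would make illness look like efficacy. That is plausible in an occasional bypass rat, but it would have to go unnoticed in several to create the group pattern. Your daily records should expose it as very poor intake and continuing loss after the others stabilise.

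I would therefore expect the most negative percentage change after bypass, followed by sleeve, with the two sham groups highest and close together. All four will probably dip in the first week. By week five, the shams should be near or somewhat above their preoperative weight, while as rough estimates the sleeve rats might be 5–15 percentage points below their shams and the bypass rats 15–25 points below theirs. Some regain after sleeve would fit this picture. The gap between the two procedures is the least certain part, since modest malabsorption could be offset if the sleeve rats eat less than the bypass rats. Compare each procedure with its own sham, and go ahead and book the theatre.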